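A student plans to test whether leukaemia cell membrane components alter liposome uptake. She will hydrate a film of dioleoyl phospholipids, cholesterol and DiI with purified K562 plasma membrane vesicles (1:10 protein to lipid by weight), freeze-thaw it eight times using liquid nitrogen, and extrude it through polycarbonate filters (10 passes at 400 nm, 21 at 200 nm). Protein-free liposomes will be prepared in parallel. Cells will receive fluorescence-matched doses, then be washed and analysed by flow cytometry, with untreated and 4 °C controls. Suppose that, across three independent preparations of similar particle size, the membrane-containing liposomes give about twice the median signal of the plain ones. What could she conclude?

I'll follow the DiI, since that is what the cytometer counts. It starts in the film and mixes with the added membrane during freeze-thawing. At this ratio, the vesicles contribute very roughly 10% extra lipid, so dye per particle changes little. With similar sizes, matched fluorescence should mean similar particle numbers, well short of a twofold difference.

Next comes extrusion, where I wonder whether protein stays on the filters while lipid passes. Aggregates may be caught, but polycarbonate binds little protein, and proteins in fluid bilayers generally travel with them. Loss would have to be nearly complete to remove their contribution, and partial loss would tend to shrink the difference. A protein-to-lipid measurement after extrusion would show how much remains.

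Finally, the dye reaches the cells, where it could remain on surface-bound particles. DiI exchanges slowly between membranes, so particle binding is the likelier contributor. The 4 °C control gives an approximate measure of that, and binding would need to make up much of the warm signal to explain the gap.

She could conclude that incorporating K562 membrane material roughly doubles liposome association with these cells, reflecting greater uptake if the 4 °C signals are low. Attributing this to proteins rather than membrane lipids, or to leukaemia-specific recognition, would need further comparisons.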